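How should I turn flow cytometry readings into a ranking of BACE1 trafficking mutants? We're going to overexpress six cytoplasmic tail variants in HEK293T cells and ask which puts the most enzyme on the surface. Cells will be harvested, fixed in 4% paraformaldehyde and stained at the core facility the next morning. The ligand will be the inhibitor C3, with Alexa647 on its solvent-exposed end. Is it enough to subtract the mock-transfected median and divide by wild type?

**Best answer:** Change the dye first, or you will be ranking background. Alexa647-C3 stains live overexpressing cells but fails on cells already fixed with paraformaldehyde. The dye also affects binding despite its exposed position: the Alexa488 and Alexa568 conjugates are over 100 times more potent. Both stain fixed cells.

Wash out the fixative and start with 100 nM Alexa488-C3 for 15 minutes at room temperature. However, fixation can let probe reach internal enzyme. For your surface ranking, stain live with 50 nM Alexa488-C3 for 15 minutes at 4 °C, wash twice, and then normalize as planned.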